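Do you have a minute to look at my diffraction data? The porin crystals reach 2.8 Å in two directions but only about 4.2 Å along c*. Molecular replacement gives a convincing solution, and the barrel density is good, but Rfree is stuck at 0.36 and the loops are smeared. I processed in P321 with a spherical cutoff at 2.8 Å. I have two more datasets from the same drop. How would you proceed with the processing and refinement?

I'd reprocess with an anisotropic cutoff, because your sphere includes a lot of noise along c*. Integrate to slightly beyond 2.8 Å and give the unmerged, untruncated data to STARANISO, using its default local I/σ threshold of 1.2. Report both spherical and ellipsoidal completeness.

Process the other datasets too, discarding radiation-damaged frames. P321 has alternative indexing, so match them to one reference in POINTLESS. Merge those with cells agreeing within about 1%, provided CC1/2 improves, before applying the cutoff. Keep your existing free set.

Next, run Xtriage on the untruncated data, since twinned P3 can masquerade as P321. Anisotropy can distort twinning statistics, so compare refinement in P3 if they look suspicious, keeping twin mates in the same free set. A twin law lowers R factors by itself, so look for better maps too. Check for translational NCS, and inspect the images for streaks along c*, which suggest stacking disorder.

Refine in BUSTER, Phenix or REFMAC with one TLS group per chain, secondary structure and reference model restraints, and NCS if available. Delete the smeared loops, then rebuild only what returns, comparing sharpened and unsharpened maps.

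An Rfree around 0.30 would be respectable. If it won't move, expand to P1, check the symmetry with Zanuda and look for a missing molecule. Failing that, try dehydration or additives to improve packing along c.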